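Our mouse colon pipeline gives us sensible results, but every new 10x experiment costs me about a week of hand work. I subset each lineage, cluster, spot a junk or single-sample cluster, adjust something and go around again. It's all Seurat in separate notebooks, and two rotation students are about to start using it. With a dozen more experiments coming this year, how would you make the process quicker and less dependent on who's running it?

I'd build one annotated reference from your best existing experiments and map each new one onto it with a single scripted pipeline. Most of your week goes on rediscovering the same cell types and the same junk.

Keep Seurat, but move the notebook code into functions run by targets, with renv and git fixing the versions. Students should edit only a sample sheet and a config file. For each library, run SoupX and scDblFinder, then a permissive filter such as 200 to 500 genes. Set mitochondrial cutoffs by lineage, starting around three MADs above the median, because colonocytes run much higher than lymphocytes.

Use FindTransferAnchors and MapQuery to assign lineage first and subtype second. Keep labeled examples of your usual junk in the reference so that it gets recognized too. Then recluster each lineage once with fixed settings, say 2,000 variable genes, 30 PCs and resolution 1. Use a standing exclusion list for variable features: mitochondrial, ribosomal protein, sex, dissociation, hemoglobin and immunoglobulin variable genes, plus the rRNA-associated Gm42418, AY036118, Gm26917 and Lars2. Add Malat1, Cmss1 and Cdk8, which can also shift throughout a library for technical reasons. That can prevent many single-sample clusters.

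Have the pipeline produce a Quarto report showing each cluster's markers, QC and sample composition. As starting points, flag clusters with over 80% of cells from one library, over 30% doublet calls, or median prediction scores below 0.6. Show whether a single-sample cluster's markers also rise in that library's other lineages, which quickly exposes sample-wide effects. A few unrelated genes up about twofold or more in every lineage are candidates for exclusion, while a coherent program such as an interferon response should stay. Flags should prompt review, since a real treatment-induced state can trigger them too. Students record each decision and its reason against cell barcodes, you sign off, and it reruns once.

If your experiments often produce states missing from the reference, use Harmony within lineages and treat transferred labels as suggestions.

Allow two or three weeks to build it, aiming for a day per experiment afterward. Have both students independently process an old dataset first. Wherever they disagree with you, a rule needs writing down.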